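A bright ring with a dark centre is how one antibody shows a clump of huntingtin protein. Another fills the same clump, so the centre isn't empty. The first antibody's site is probably less available there, for unknown reasons.

I also read that lipid-anchored proteins, normally identified by moving from water into detergent, partly fail to move when aggregated, probably because the anchor is enclosed. In both cases, material goes uncounted when its identifying feature is concealed.

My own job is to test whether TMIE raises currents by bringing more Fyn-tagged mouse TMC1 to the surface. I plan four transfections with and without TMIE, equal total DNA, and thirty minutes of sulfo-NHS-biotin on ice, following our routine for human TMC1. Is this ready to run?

My identifying feature is an extracellular lysine, and a pale band could mislead me as the dark centre would. Indeed, the mouse protein labels weakly at the surface while the human one labels well, probably through a difference in lysine accessibility. Two bands near background could have me reporting no effect on delivery without having measured it.

I must revise the plan. I'll image mCherry-fused TMC1 against the membrane marker EGFP-CAAX, with and without TMIE, alongside an ER-retained control. I'll select cells blind, hold confocal settings constant, and compare thresholded Manders overlap across transfections, looking only for large changes. Then I'll confirm with plasma membrane blots, normalised to Na/K-ATPase and checked for an ER marker.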